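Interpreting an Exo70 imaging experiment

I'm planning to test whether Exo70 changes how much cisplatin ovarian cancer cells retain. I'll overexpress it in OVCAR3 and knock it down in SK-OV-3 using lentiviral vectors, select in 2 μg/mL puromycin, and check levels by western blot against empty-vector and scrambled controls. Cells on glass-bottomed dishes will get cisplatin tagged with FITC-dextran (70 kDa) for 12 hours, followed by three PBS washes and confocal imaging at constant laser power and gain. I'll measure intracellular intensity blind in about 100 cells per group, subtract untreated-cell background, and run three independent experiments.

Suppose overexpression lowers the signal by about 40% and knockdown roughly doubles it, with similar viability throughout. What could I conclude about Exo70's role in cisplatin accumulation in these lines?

The obvious reading is that Exo70 reduces cisplatin accumulation. More Exo70 gives less signal, less gives more, and a role in export would suit a component of the exocyst.

That depends on the fluorescence following the drug's normal route, however. Cisplatin is about 300 Da, so a 70 kDa dextran is over 200 times its mass. Free cisplatin enters by passive diffusion and transporters, then binds DNA, proteins and thiols. A dextran this large cannot cross membranes that way. It enters by fluid-phase endocytosis, especially macropinocytosis, and stays in endosomes and lysosomes or is recycled out. If the platinum detaches, you still image the dextran. FITC also dims in acidic compartments, so altered vesicle pH could change the intensity without changing the amount retained.

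Because Exo70 regulates membrane traffic and actin remodelling, it could plausibly produce both of your results with no cisplatin attached at all. Blinding, replication and similar viability cannot distinguish those explanations.

You could therefore conclude that Exo70 changes the cellular signal from an endocytosed dextran conjugate, but its effect on cisplatin accumulation would remain unknown. Run drug-free 70 kDa FITC-dextran alongside, which I would expect to show much the same pattern. To answer your actual question, treat the cells with unmodified cisplatin and measure platinum by ICP-MS, normalised to cell number or protein, after loading and during a washout to separate uptake from retention.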